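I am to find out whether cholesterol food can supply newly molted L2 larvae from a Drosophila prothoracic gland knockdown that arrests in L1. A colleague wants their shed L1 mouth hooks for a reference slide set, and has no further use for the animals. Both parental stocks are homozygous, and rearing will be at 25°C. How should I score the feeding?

I might worry about unaffected siblings molting, but homozygous parents give every larva both driver and hairpin.

What gives me more pause is calling a treatment successful after one step, since early progress can hide later failure. Cholesterol can take larvae with generally weak ecdysone synthesis as far as L2, probably through leftover enzyme activity, and so falsely suggest a supply defect. But that error needs a claim about the defect or later development, and I am making neither. These larvae may well stall, having already shed what we want.

I'll feed vehicle or cholesterol, starting at 40 µg per ml, count L2 larvae in each, and collect the cast mouth hooks.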